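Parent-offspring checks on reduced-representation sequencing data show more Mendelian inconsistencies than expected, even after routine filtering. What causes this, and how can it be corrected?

The usual cause is heterozygotes being called as homozygotes. Tally errors by sample, locus and depth to separate the possibilities:

- Errors at low depth indicate allele undersampling, worsened by PCR duplicates. Require 10 to 15 reads, sequence parents deeper, or use genotype likelihoods.
- Opposite homozygotes recurring at well-covered loci suggest null alleles from restriction site variation. Drop those loci or model the null.
- Excess depth and heterozygosity indicate collapsed paralogues. Filter on maximum depth, allele balance and mapping quality.
- Errors concentrated in particular individuals suggest wrong parentage, swaps or contamination. Check relatedness, then reassign or remove them.
- Scattered heterozygotes at otherwise monomorphic sites suggest overcalling, which can survive strict quality cutoffs. Check with another caller or, in large full-sib families, drop sites with under 20% heterozygotes.

Remove bad samples first so that you keep good loci, then drop loci with over about 5% inconsistencies and set the remaining conflicts to missing.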